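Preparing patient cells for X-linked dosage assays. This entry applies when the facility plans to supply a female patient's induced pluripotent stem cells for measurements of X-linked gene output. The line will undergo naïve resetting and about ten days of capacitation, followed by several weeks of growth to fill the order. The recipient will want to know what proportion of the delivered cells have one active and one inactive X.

Expand the line in E8, deliver it early, and verify XIST and H3K27me3 together. XAF (XAV939, Activin A and FGF2) is tempting because it continues Wnt inhibition, but chemically reset H9-EOS embryonic stem cells lose their inactive X marks faster in it, with bulk XIST gone by about seven weeks. That is the setting in which E8's advantage is known, so check it in each patient line.

1. Collect RNA, fix coverslips and bank vials as capacitation ends. These show whether the marks were restored and provide a fallback.
2. Feed the main culture daily with E8. Geltrex, 5% oxygen and passaging with 0.5 mM EDTA or TrypLE, followed by 10 µM ROCK inhibitor for 24 hours, are suitable, though not shown to limit erosion.
3. Keep a small XAF culture from the same batch, using the same passaging reagent, so that only the medium differs.
4. Measure XIST by quantitative PCR every few passages to catch a decline. Expression alone does not establish inactivation, because naïve cells make XIST too.
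5. Combine H3K27me3 immunostaining with XIST and XACT RNA-FISH at baseline, three weeks and harvest. Report erosion as the share of nuclei with neither an XIST cloud nor an H3K27me3 domain. Never fail cells on XACT alone, since an X with both marks can still express it.
6. Compare both marks in both media with baseline at weeks three and seven before accepting orders that require long expansion. Even E8 cultures can erode.
7. Confirm silencing by nascent RNA-FISH or single-cell allelic expression, because dosage depends on transcription. Do not assume that the choice of silent X is random.
8. If erosion climbs, try the banked vials first, since they have spent less time in culture. Recheck their marks after thawing.

Release the earliest E8 passage that fills the order and passes the mark and silencing checks.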